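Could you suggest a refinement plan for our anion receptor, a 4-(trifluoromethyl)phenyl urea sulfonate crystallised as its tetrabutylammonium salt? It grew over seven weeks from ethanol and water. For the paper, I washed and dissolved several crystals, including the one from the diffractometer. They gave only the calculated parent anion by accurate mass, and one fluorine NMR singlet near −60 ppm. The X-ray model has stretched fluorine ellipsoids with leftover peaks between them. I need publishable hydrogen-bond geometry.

Go ahead with a conventional rotational disorder model. Weeks in aqueous ethanol can turn an aryl CF₃ into a carboxylic acid, a concern chiefly for basic salts such as urea carboxylates. With unanalysed crystals of that kind, you would check the liquor's mass spectrum and look for planar carboxyl density before splitting anything. Your washed crystals already show the parent mass and the CF₃ resonance, so the group's identity is settled.

1. Assign the leftover peaks to a second set of three fluorines, and put the two sets in separate disorder parts.

2. Tie their occupancies to one free variable so that they add up to unity.

3. Restrain the C–F distances to be similar, and do likewise for the F···F distances within each set.

4. Apply moderate displacement restraints and refine anisotropically if the data allow it.

5. Check for a clean difference map and reasonable ellipsoids.

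Then locate the urea hydrogens, tabulate the hydrogen bonds, and state the occupancies and restraints in the paper.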